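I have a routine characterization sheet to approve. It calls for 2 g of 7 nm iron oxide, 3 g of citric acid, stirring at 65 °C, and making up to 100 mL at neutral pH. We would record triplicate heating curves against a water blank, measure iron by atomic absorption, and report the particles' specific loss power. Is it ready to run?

The heating side looks fine. The last calculation, though, assumes that everything detected belongs to one category. If there is another way to contribute to the reading, that category gets too much credit, and a blank lacking the extra contribution won't help. I remember this from drug assays in which all disappearance is booked as metabolism, although hydrophobic compounds can also go missing by poorly understood routes.

We would be booking all iron as magnetic particles. At 1.5 g per gram and this temperature, citric acid attacks the oxide, and I should expect roughly half the iron to end up complexed or in pieces too small to heat. Atomic absorption registers them regardless, and the water blank contains none. Our triplicates could agree beautifully on about half the true value.

I'll return the sheet with one amendment: power must be divided by the magnetic oxide mass of the final fluid. We'll seal a measured aliquot, freeze it at 250 K and scan to 5 T. After background subtraction, the high-field fit's zero-field intercept, divided by aliquot volume and the treated cores' specific magnetization (about 50 A·m²/kg if microscopy still shows around 7 nm), gives the concentration. Atomic absorption stays as the cross-check, along with a citrate-free dispersion. If nearly all the iron in that control doesn't come out magnetic, I'll revisit the assumed magnetization and our calibrations.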